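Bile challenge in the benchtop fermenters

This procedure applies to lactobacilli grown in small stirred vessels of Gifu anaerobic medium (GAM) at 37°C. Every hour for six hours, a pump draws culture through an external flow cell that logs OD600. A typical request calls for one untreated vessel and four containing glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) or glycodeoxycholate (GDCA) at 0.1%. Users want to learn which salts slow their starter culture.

1. Charge the GDCA vessel at 0.05%. At 0.1%, GAM cultures can gradually become solid, and the pump cannot then deliver representative samples, even if the logger keeps recording.
2. Charge the others at 0.1%. TDCA remains workable there despite having the deoxycholate core found in GDCA.
3. Before connecting the lines, incubate each mixture in tubes for six hours, with and without bacteria, and tilt and pipette them hourly. Solidification is sparsely documented, so 0.05% needs local confirmation. Gel in sterile tubes implicates the medium, while gel only in cultures suggests acidification or bile salt hydrolysis.
4. Reject data from any thickened mixture and retest at a lower dose. Rezeroing cannot correct an error of unknown size and direction.
5. Compute 100 × treated OD600 / untreated OD600 after subtracting blanks. This describes turbidity, so verify killing by plating.
6. For a direct toxicity comparison, add runs at about 1 mM per salt, because the standard doses differ.
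7. Move requests requiring at least 0.1% GDCA to MRS agar, which needs no repeated liquid sampling.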